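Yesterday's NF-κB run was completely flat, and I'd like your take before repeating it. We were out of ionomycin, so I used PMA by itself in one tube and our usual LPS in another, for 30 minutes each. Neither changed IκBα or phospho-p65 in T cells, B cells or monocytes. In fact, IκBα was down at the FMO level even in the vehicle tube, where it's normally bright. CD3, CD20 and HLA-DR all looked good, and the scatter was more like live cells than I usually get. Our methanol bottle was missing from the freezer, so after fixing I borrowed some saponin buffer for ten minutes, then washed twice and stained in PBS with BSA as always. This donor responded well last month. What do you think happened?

Most likely the antibodies never got inside the cells. Unlike methanol, saponin permeabilizes reversibly, so washing and staining in PBS/BSA largely undid it. That explains IκBα at FMO level even in the vehicle tube, along with good surface staining and live-looking scatter. Missing ionomycin isn't the cause, since PMA alone activates NF-κB in lymphocytes, and LPS should have worked in monocytes.

For the repeat, go back to ice-cold 90% methanol for 30 minutes after fixation, then wash twice and stain as usual. If you must use saponin, keep it at about 0.1% in the antibody mix and all the washes, though phospho-p65 may be weaker.

If you have any of yesterday's fixed cells, put them through methanol and restain, which may even rescue the run. Add the surface antibodies again, because methanol damages PE, APC and their tandems. Otherwise, test a few fresh tubes first:

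- If vehicle IκBα is bright again, permeabilization was the problem.
- If it stays at FMO level, check the antibody on capture beads and try another vial.
- If it's bright but doesn't fall with stimulation, try fresh stimulants and add a 15-minute point.

Judge LPS by the monocytes and PMA by the lymphocytes, since human T and B cells respond little to LPS even in a good run.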